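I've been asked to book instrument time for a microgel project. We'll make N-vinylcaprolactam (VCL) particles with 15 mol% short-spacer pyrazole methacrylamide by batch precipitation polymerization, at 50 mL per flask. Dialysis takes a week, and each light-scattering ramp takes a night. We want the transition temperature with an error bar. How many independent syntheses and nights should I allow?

Any count presumes that there will be a transition, and that depends on the slower of two competing monomers getting in. If the faster builds a product that excludes it, the failure is systematic, and repeats will simply agree with one another.

VCL is my slow monomer. At this loading, the methacrylamide can make nearly pure particles of its own, probably because pyrazoles so near the backbone leave the chains too hydrophobic for VCL. They would pass a room-temperature size check, and I'd spend every booked night recording a flat line.

I'll therefore schedule pilots first: one as written, and one with comonomer added about three minutes after initiation, which lessens enrichment without abolishing it. After dialysis, each gets quantitative proton NMR and sizing at 20 and 50 °C. I'll leave room for another round, using less comonomer or a long-spacer methacrylate. Once a recipe shows both incorporated VCL and shrinkage, I'll book three independent syntheses and three nights.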